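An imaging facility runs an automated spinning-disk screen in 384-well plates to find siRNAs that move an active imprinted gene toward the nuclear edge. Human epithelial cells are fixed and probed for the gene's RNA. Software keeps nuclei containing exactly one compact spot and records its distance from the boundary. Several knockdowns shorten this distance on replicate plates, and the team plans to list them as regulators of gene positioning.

**What do the hits establish so far?**

They establish that the RNA focus lies nearer the edge. A knockdown could change where RNA accumulates while the gene stays put. Neither replication nor selecting single spots separates these possibilities.

**How can the team tell which happened?**

They should label RNA and DNA sequentially in control and hit wells. First they detect RNA in undenatured, 3D-preserved cells with a biotinylated probe and tyramide, alongside an RNase control. Then they repermeabilize, denature and probe the locus in another colour. Where stacks show both alleles, they calculate d = √(Δx² + Δy² + Δz²) from spot centre to nearest allele centre. They report the distribution and the share within a resolution-based cutoff, checked against a transcript that remains at its gene. How commonly transcripts fail this test is poorly known.

**What should they do with the answer?**

Where spots consistently adjoin loci, they should rescore edge distance from the tagged DNA. Where many are remote, the source allele is unknown, and they need a validated tag from a tightly linked, demonstrably imprinted gene.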